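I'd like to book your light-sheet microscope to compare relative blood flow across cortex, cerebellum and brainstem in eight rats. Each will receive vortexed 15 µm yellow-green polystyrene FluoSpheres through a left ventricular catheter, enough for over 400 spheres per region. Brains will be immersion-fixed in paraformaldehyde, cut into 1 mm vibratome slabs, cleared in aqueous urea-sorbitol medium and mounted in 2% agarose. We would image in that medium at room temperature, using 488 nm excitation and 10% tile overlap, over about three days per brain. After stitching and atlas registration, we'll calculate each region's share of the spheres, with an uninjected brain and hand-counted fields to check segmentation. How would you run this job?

For a region's count to represent flow, the spheres must arrive in proportion to its blood supply, stay there and be counted once. Vortexing and left ventricular injection give us good mixing before the arteries branch, and 15 µm spheres lodge in small vessels with little passing through. At 400 spheres, counting error is roughly 5% per region. We need no reference blood withdrawal because you want shares of the total.

Could we then lose spheres during preparation? Immersion fixation avoids flushing the vessels, and paraformaldehyde leaves polystyrene intact. The vibratome may pluck some from the cut faces, but a layer one sphere deep on both sides is only roughly 3% of a 1 mm slab. Actual losses should be smaller and broadly similar across regions.

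Clearing deserves the closest look, because the dye is held inside the plastic. Organic clearing solvents can swell or dissolve polystyrene and release it, erasing the objects we want to count. Your urea-sorbitol medium is aqueous, so both sphere and dye should persist, including through brief contact with warm agarose and three days at room temperature. The tissue may swell somewhat, but that changes spheres per unit volume without changing their number, and registration should cope with three such large regions.

At the microscope, 488 nm suits the dye. The myelin-rich brainstem may clear less completely than cortex, which could cause a regional undercount. However, these spheres are large and far brighter than tissue autofluorescence, and the slabs are thin, so they should remain conspicuous. Stitching before counting deals with duplicates in the tile overlaps, while your uninjected brain and hand counts check for false objects and merged neighbours.

I would run the job as you have described it. I am fairly confident that the risk of losing or miscounting enough spheres to distort the regional shares is low.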